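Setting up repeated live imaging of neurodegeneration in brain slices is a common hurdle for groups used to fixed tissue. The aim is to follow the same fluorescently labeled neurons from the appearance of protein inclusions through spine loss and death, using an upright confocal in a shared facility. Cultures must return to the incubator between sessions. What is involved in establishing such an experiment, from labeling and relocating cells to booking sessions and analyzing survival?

First establish that control neurons survive your whole imaging schedule, since phototoxicity and contamination are the main obstacles. Grow slices on membrane inserts and label sparsely during the first week, using dilute Cre AAV with a Cre-dependent tdTomato AAV. Allow two weeks for expression. Add a spectrally separate aggregate reporter and validate it by immunostaining.

Image in warm, sterile HEPES-buffered medium with a disinfected dipping objective, ideally 40x to 60x with an NA near 1.0. Keep sessions under 30 minutes and laser power low. For spines, use roughly 0.1 µm pixels and 0.5 µm steps on a few dendritic segments. Notch the insert for orientation and make a low-magnification map, because branching patterns relocate cells more reliably than stage coordinates.

Take two baselines before inducing pathology, then image every two or three days, checking somata daily if death is rapid. Book the entire series beforehand, arrange a nearby incubator and confirm the facility accepts virally transduced tissue. Include slices imaged only at the end to reveal imaging damage.

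Define death in advance, such as soma fragmentation or persistent loss of fluorescence, and score blind. Censor cells lost for technical reasons. Use a Cox or discrete-time survival model that accounts for clustering by slice and animal, with inclusions as a time-varying covariate. Otherwise, neurons that live long enough to form inclusions will look falsely protected.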